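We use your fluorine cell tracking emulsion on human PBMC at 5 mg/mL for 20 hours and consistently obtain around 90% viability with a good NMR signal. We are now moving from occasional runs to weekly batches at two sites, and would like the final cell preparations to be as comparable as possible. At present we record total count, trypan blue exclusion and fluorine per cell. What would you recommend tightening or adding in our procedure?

The most useful addition is a flow panel for cell composition before and after labeling, with monocyte recovery as its own quality check. Overnight labeling can cut the measured CD14 positive fraction roughly tenfold relative to mock-labeled cells while viability and NMR signal look fine. Monocytes also take up much more emulsion than lymphocytes, so a change in their proportion can shift fluorine per cell even when labeling is identical. Use CD45, CD3, CD19, CD56, CD14 and a viability dye, plus CD33 and HLA-DR to identify monocytes independently of CD14. Keep your 5 mg/mL for 20 hours, and tighten the steps around it in one shared procedure:

- Match the starting material, including anticoagulant, time to isolation, fresh or frozen status, and rest after thawing.
- Fix the cell density, medium depth, vessel and timing, for example 20 hours plus or minus one. Share emulsion and serum lots, and compare new lots with old before switching.
- Specify the harvest, since adherent monocytes are easily lost. Low-attachment vessels and a cold PBS/EDTA rinse are sensible, but may not prevent the drop.
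- Standardize washes by volume, g, time and brake, such as three at 300 g for ten minutes. Process a cell-free emulsion blank initially to check for droplet carryover.
- Use the same counting method, ideally automated acridine orange/propidium iodide. Trypan counts vary between operators and can include red cells, which distorts fluorine per cell. Record viable recovery too.
- Use a common NMR standard, cell number and integration method, with a delay of at least five times the longest T1. Count the NMR aliquot after the final wash.
- Set the final buffer, concentration, holding temperature and maximum time to use.

Before going weekly, split cells from three donors between the sites and run them in parallel with mock-labeled controls, including any transport delay. The size and cause of the monocyte drop are uncertain, so compare absolute yields and inspect the harvested flasks. Monocytes left on the plastic indicate adherence, while preserved numbers with dim CD14 indicate marker loss. Exchange NMR samples too, which separates measurement differences from processing differences. Then run a banked reference donor monthly to catch drift.

Reasonable provisional targets are viability of at least 80% and fluorine per cell within about 20% between sites on split material, refined after 10 to 20 batches. Set a monocyte recovery range from your paired runs. If the cells are going in vivo, add sterility, endotoxin and mycoplasma testing, plus a relevant functional assay.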